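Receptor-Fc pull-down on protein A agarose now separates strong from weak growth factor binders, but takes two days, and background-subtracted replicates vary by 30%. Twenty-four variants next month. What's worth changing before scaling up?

I'd move the assay into a 96-well plate. Much of that 30% probably comes from uneven bead dispensing, bead loss and variable wash times, plus the blot if that's your readout, and all of those get harder to control with 24 variants.

Coat a high-binding plate overnight with protein A or anti-Fc at 2 to 5 µg/mL, block with 1% BSA, and capture receptor-Fc at about 0.5 µg/mL for an hour. Add eight threefold dilutions of each variant in duplicate, starting around 300 nM, for two hours. Wash quickly three or four times with PBS containing 0.05% Tween 20, then detect with HRP and TMB. Anti-Fc capture is the better choice with antibody detection, because protein A also binds many detection antibodies. Detect through a shared tag if possible, since mutations can change antibody recognition. That is about six plates, and one working day after coating.

Put wild type and Fc-only wells on every plate, and report EC50 relative to wild type across three independent runs. If your growth factor variants are untagged, have them compete against a fixed, subsaturating amount of biotinylated wild type and detect with streptavidin-HRP. That format is also better for weak binders that wash off.

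Before committing, run wild type, one strong and one weak binder on two separate days. I'd switch if the ranking matches your pull-down and replicate wells agree within about 15%. Look at your existing raw values too, because if background is a large share of the signal, subtraction amplifies the noise, and better blocking will help in either format.

If the plate doesn't work, use magnetic protein A beads, load one batch with receptor for the whole experiment, shorten binding to one or two hours, and normalise to recovered receptor-Fc. BLI with protein A sensors is worth it if you have access and want off-rates. Whichever you choose, quantify all the variants the same way, since concentration errors will look like affinity differences.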